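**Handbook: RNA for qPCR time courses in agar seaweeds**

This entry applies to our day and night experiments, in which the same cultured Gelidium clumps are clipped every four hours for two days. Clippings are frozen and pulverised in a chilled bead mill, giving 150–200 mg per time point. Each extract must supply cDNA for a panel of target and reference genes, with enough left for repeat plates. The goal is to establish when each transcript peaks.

RNA recovery from seaweed depends on matching the chemistry to the lineage, and polysaccharide abundance is a poor guide. Agar-producing reds generally give about fourfold or more RNA, in better condition, with guanidine and silica than with CTAB/LiCl. This holds for qPCR samples just as for sequencing samples.

1. Take the standard plant column kit. Specialist polysaccharide kits can yield very little here, and our CTAB stocks are chiefly for phenolic-rich browns.
2. Vortex the milled tissue in guanidine buffer before it thaws, because prompt RNase inactivation probably accounts for much of the benefit.
3. Centrifuge and transfer only clear supernatant, so that wall debris stays off the membrane.
4. Add ethanol, bind, wash, dry and elute as the kit directs. This avoids the long precipitation in which RNA is lost.
5. Treat with DNase, since genomic DNA can amplify alongside cDNA.
6. Before each new series, extract one powder in triplicate and confirm adequate yield and a 28S/18S ratio no lower than 1.0. The supporting evidence is sparse, and culture condition may alter performance.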